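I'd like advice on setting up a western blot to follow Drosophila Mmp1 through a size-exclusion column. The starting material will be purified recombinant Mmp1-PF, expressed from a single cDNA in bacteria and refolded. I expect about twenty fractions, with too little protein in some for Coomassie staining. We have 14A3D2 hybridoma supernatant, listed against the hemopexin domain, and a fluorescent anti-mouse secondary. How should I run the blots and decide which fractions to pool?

An ordinary reducing blot with 14A3D2 will do this job. Its label needs care when a sample contains several Mmp1 isoforms, because its immunogen extends into a spliced tail and it misses PJ despite the shared hemopexin domain. Your sample contains only PF, which this antibody is known to detect. You can go straight to the fractions without any isoform testing.

1. Save some column input as a positive control. Keep the fractions cold, and record their elution volumes so that you can match the blot to the absorbance trace.

2. Take an equal volume from each fraction, add reducing sample buffer, and heat. Equal volumes preserve the elution profile, whereas adjusting to equal protein would distort it.

3. Load the fractions in order on SDS gels. Include a size marker and the same three dilutions of input on each gel, so that you can compare membranes and check that the response is proportional.

4. Transfer to a low-fluorescence membrane and block it. Start with the supernatant at 1:100, incubating overnight in the cold.

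5. Wash, add the anti-mouse secondary at its recommended dilution, and wash again with the membrane protected from light. Image without saturation. If a peak fraction exceeds the range of your input dilutions, dilute it and rerun it.

6. Measure the band at the position of intact PF in the input lane. Subtract local background, scale to the input standards, and plot the result against elution volume.

7. Compare that profile with the absorbance trace and column calibration. Material at the void volume is likely to be aggregated. Run the strongest fractions on a sensitively stained gel too, since the antibody will not show unrelated contaminants.

Pool the clean fractions across the main PF peak, leave out the void-volume material, and use 14A3D2 to follow the remaining purification steps.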